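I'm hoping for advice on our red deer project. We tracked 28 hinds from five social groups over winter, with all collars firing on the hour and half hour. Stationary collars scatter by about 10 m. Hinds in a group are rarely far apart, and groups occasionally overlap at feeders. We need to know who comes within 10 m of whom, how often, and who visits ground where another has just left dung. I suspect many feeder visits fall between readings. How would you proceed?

Estimate the paths between readings, but check every pair's resulting rate against its raw rate. You may discover feeder encounters while losing even more contacts inside groups. Each fitted path can miss its own fixes by metres, with nothing tying it to a companion's path, and at your threshold that is enough to separate them.

1. Fit a continuous-time movement model per hind and predict all hinds at the same one-minute steps. Measure the displacement from each fix. Even a few metres matters against 10 m.

2. Score raw and predicted positions with w = f(distance) × g(lag). Let f equal one up to 10 m and zero otherwise. Allow only zero lag for direct contact. For dung, use g = exp(−lag/T), where T is its mean persistence, and retain both directions separately.

3. Reduce predicted direct contacts to half-hour bins, each positive if any minute is close, and convert to daily rates. Unreduced totals would hide losses behind thirty times as many steps. Binning may still fail to restore contacts, since consecutive predictions share much the same offset.

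4. Give most attention to the paired comparison. Classify pairs as gained, lost, increased or decreased, within groups and between them. Wherever raw fixes show contact, read off the predicted separation. Values just above 10 m point towards smoothing. A network can gain links while its total contact weight shrinks.

5. Use the predictions to locate rare links. Where companions' contacts are erased, publish raw rates beside them. Modelling the hinds jointly might help, but that remedy is untested.

6. Repeat at 5 and 15 m and with other fits. Accuracy for cohesive groups is not established, so thin fine-scale or simulated tracks of animals moving together and count missed and false contacts. Be especially cautious across gaps longer than your usual half hour.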